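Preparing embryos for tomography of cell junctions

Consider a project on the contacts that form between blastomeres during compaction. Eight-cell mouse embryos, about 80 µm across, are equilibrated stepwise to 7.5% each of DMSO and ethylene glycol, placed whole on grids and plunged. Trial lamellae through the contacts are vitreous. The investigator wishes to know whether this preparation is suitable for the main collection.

The preparation is suitable. This dose becomes excessive when it is carried over to isolated 35 µm blastomeres, which need only 2.33% of each agent and lose contrast unnecessarily with more. Here the embryos are frozen whole, and 7.5% is the established amount for their size.

Continue with the usual series in KSOM, using each agent at 1.75% for 3 minutes, 2.33% for 3 minutes, 3.5% for 6 minutes and 7.5% for 3 minutes. Then plunge, mill through the contacts and collect tilt series, checking the ice as usual.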